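A cloudy patch where concentrated phage meets a bacterial lawn, but no clear plaques on dilution: I'd have called that bacterium a non-host. Apparently some such isolates do multiply the virus in broth. Making a plaque also requires infection to spread through agar before the lawn matures.

My other reading was on corals. The solvent dimethylformamide can make fragments expel their digestive filaments, by an unknown mechanism, at doses that leave survival, colour and photosynthesis normal. In both cases the accepted sign sets a higher bar than the activity itself, so the activity is underestimated.

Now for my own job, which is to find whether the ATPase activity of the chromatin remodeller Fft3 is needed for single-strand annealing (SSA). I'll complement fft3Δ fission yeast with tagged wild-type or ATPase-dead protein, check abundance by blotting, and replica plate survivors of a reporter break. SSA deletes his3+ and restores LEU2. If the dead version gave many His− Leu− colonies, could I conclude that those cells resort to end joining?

My accepted sign is growth without leucine. It stands to SSA as plaques stand to replication, or bleaching to stress, and cells could finish the repair without clearing that bar. The deletion strain does produce such colonies. I can only suspect the same of my allele, and neither reading tells me the mechanism, which remains unknown. Still, I risk claiming that the ATPase decides the pathway when SSA continues without it.

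Leu− won't establish that SSA failed. Whereas the coral test needs another symptom, I can inspect the product itself. I'll recover 20 double negatives per strain from nonselective plates and sequence the junctions, with parental and Leu+ controls, accepting end joining only on sequence evidence. For timing, I'll run junction qPCR at intervals, scaled to each strain's 24-hour value. I'll also run qPCR across the break site, because slower cutting alone could make SSA appear late.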